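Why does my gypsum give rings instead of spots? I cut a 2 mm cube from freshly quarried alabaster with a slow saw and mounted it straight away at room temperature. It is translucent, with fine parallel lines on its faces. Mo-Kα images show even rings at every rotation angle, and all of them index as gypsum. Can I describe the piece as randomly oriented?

Rings form when many crystallites, pointing in different directions, diffract together. They can mislead you about inherited orientation after a millimetre-sized gypsum crystal has been heated, because trapped water apparently dissolves the interior and deposits random bassanite.

Your cube went straight from saw to instrument and is still entirely gypsum, so dehydration plays no part. Alabaster is naturally a fine-grained aggregate, and the lines are probably saw marks. Calculate pole figures from your rotation images as usual. If they are flat, describe the piece as essentially randomly oriented.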